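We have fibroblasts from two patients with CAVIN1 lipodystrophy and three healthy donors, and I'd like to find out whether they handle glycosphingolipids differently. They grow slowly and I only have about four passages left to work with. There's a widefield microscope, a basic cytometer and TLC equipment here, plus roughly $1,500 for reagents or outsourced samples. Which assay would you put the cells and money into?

I'd put them into outsourced, targeted LC-MS of endogenous glycosphingolipids. It needs few cells, measures many species at once, and lets you bank pellets as each slow line becomes ready. It shows composition rather than trafficking, but it's your best chance of an interpretable result.

- Get a quote first. At roughly $100 to $150 per sample, you can afford about two independent harvests of all five lines. Ask for ceramide, sphingomyelin, hexosylceramide, LacCer, Gb3 and GM3, with internal standards. Confirm that gangliosides are covered, because routine panels often miss them.
- Freeze a couple of vials per line at the first split, and test for mycoplasma.
- Aim for about a million cells per pellet, subject to the facility's requirements. Match passage, confluence, serum lot and time since feeding, because these can shift glycolipids as much as genotype does.
- Wash three times in cold PBS, scrape, reserve a little for protein measurement, and store at minus 80°C. Submit everything as one randomized batch, and normalize to phospholipid or protein.

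Plot each donor separately, since repeat harvests don't increase your number of patients. I'd follow up a change that puts both patients outside the control range in both harvests. A small or inconsistent shift will be inconclusive with five donors.

If your real question is trafficking, choose BODIPY-LacCer imaging on the widefield instead. Load with 5 µM BSA complex for 3 hours at 37°C, wash, and chase for 1 hour, adding 20 nM LysoTracker Deep Red near the end. Caveolae bud slowly, so cells lacking them can look normal after a brief pulse yet divert lipid from the Golgi region to lysosomes under sustained loading. This applies to caveolin-1 knockout mouse fibroblasts, though not consistently across labs, so pilot one patient and one donor line, varying dose and loading time separately. For a brief uptake control, label for 30 minutes in the cold, warm for 15 minutes, and strip the surface with defatted BSA. It takes only a few small dishes, so add it if money remains. The cytometer gives total retained probe but loses location and uses more cells.

I'd keep TLC for endogenous lipids as the fallback if quotes are too high. It's cheap and can reveal large GM3 or Gb3 changes, but usually needs several million cells per sample.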